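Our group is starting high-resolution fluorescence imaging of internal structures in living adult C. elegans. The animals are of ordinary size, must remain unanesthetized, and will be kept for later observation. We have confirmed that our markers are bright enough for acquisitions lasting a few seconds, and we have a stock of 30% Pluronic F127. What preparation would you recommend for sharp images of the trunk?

The gap under the coverslip matters most. Over five seconds, expect an adult to move some 120 µm in uncompressed gel, around 25 µm in a 40 µm gap, and only 1–2 µm in a 30 µm gap, where friction becomes sufficient.

Suspend uniform 30 µm beads in chilled stock, surround the worms with it, and push the coverslip down until the beads support it. This roughly halves their thickness, which they withstand well for sessions under ten minutes. Not every lab gets the same outcome, so check movement by time-lapse and recovery against unmounted controls.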